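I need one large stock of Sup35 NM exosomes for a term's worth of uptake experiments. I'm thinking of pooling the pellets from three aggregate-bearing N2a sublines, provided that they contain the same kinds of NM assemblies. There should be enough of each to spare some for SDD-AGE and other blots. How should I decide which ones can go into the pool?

Pooling on SDD-AGE alone could mix unlike material, since look-alike preparations can show very different oligomer ladders after cross-linking. I'll incubate detergent-free, NM-matched aliquots in 0.005% glutaraldehyde (37°C, 15 minutes), stop with Tris, run SDS-PAGE and blot. Soluble-only exosomes will show me the background smear, which lysate would miss.

An outlier could reflect reagent consumption or packing, so I'll retest it at three doses with total protein balanced using NM-free vesicles, and also sonicate some before cross-linking. I'll pool the preparations that agree and keep any persistent outlier separate.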